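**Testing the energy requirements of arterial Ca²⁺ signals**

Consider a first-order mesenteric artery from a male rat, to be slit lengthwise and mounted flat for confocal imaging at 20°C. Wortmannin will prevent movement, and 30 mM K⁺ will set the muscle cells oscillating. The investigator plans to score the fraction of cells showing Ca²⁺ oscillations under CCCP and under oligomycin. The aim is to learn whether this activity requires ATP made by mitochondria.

Agreement between two inhibitors is persuasive only if they produce it through the action they share. Although both of these drugs interrupt ATP synthesis, oligomycin also generates a rise in reactive oxygen species (ROS), which is at least partly responsible for its suppression of oscillations in this preparation. The mitochondrial antioxidant MitoTEMPO diminishes the response to oligomycin, while the response to CCCP is unaffected. Because laboratories have obtained differing results, make this comparison on the tissue at hand.

1. **Give every treatment an antioxidant partner.** Prepare vehicle, oligomycin (1 µM) and CCCP (1 µM), then the same three with MitoTEMPO (10 µM). These extra groups are the essential part of the design.
2. **Standardize the timing.** Score each field before and after treatment. The experiment is interpretable only if activity continues in the two groups without an inhibitor.
3. **Measure oxidants broadly.** Use an indicator of total ROS beside the superoxide probe, since the increase can escape that probe.
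4. **Look for relief.** Subtract any change caused by MitoTEMPO alone from the improvement it brings with each inhibitor. Inhibition lifted in this way should not be described as ATP dependence. When only some is lifted, ATP loss may contribute as well.
5. **Verify negative results.** Where MitoTEMPO makes no difference, confirm that it kept ROS from rising. Where oligomycin makes no difference, confirm that it blocks the synthase, after which it can serve as the conventional control.
6. **Follow up what remains.** Determine ATP if either drug inhibits in the antioxidant's presence. Resistance to MitoTEMPO is compatible with depletion but is not proof of it.

Whenever oligomycin reduces the fraction of oscillating cells, complete the antioxidant comparison and the ROS measurements before assigning either drug's effect to ATP.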